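A band near 33 kDa on a blot marks a clipped form of the cell-surface protein annexin A2. Inhibit plasmin, an enzyme that clips it, and a similar band remains, because a second protease, probably from the culture serum, cuts close by. Plasmin can thus appear irrelevant.

Lamins, which form a mesh lining the nucleus, set a comparable trap. A mutant that assembles poorly can still sit at the nuclear rim, held by its lipid anchor, so the mutation appears harmless. In each case, something else produces the observation that was expected to disappear.

**Worked case**

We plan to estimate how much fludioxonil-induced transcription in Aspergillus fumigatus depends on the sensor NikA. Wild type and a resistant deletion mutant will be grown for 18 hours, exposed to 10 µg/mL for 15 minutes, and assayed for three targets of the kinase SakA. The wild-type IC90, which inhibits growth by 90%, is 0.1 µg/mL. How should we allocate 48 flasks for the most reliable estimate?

The calculation assumes that removing one contributor reveals its whole contribution. Wherever another can keep the output going, that subtraction gives too small an answer. Here NikA is the counterpart of plasmin or lamin assembly, while an input reached by excess drug acts like the second protease or the anchor. The mutant will show partial induction, and replication will only make the understatement of NikA's role more precise.

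The protease can be inhibited and the anchor removed, but the fungal bypass is unidentified. What is known is its dose dependence: induction requires NikA at one and ten times the IC90, and partly persists without it at a hundred times.

Divide the flasks among two strains and four treatments, namely vehicle and 0.1, 1 and 10 µg/mL, giving six independent cultures each. Calculate induction against each strain's own vehicle. Base the estimate on the lowest doses that clearly activate wild type, and report the highest separately.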